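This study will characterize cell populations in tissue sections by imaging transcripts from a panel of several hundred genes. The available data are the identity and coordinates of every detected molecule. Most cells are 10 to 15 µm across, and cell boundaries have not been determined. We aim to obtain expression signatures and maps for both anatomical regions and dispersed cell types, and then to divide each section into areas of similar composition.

With only several hundred genes measured, a square the size of one cell will often contain too few transcripts for that cell type's markers to vary together. Independent component analysis (ICA) can then return components that describe individual genes. Because ICA unmixes overlapping sources, we can use wider bins and still recover dispersed types. Our provisional width is 40 µm, and we will settle it as follows.

1. We will sum transcripts at widths of 10, 20, 30, 40, 60 and 90 µm and exclude bins containing fewer than five.

2. Each matrix will be normalized with sctransform, retaining every gene, and decomposed by FastICA into about 100 components. An excess can be merged, whereas too few would leave signals combined.

3. Components will be signed so that their most extreme weight is positive, and retained if kurtosis exceeds 3.

4. For each component, we will calculate z = (loading − mean loading) / standard deviation of loadings, and define contributors as genes with |z| ≥ 3.

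5. We will plot the proportions of components with exactly one contributor and with up to three against width. The chosen width will lie safely above the steep rise in these curves while resolving the structures of interest. This is the decisive criterion. Kurtosis, reproducibility and marker purity will not guide the choice, since all can look excellent in nearly empty bins.

6. Components will be annotated from contributors and maps, and expected dispersed types must show several coherent markers. We will merge redundant components and remove artifacts, uninterpretable signals and those limited to a few bins.

7. Bins will be clustered on the remaining components. Clusters may represent neighborhoods, so cell types will be read from component weights.

The minimum width is not well established across tissues and panels, so we will repeat the sweep whenever either changes. Questions about individual cells will require segmentation.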